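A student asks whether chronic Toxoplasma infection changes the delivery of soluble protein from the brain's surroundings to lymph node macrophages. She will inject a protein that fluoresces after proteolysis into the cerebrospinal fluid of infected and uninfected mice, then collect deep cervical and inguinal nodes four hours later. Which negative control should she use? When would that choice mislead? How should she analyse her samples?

**Which control should she use?** Most people would choose inguinal nodes, and here they are right.

**When would that mislead?** A week after expanded CD8 cells enter mice with chronic toxoplasmosis, division-dye dilution can be similar in both node types, so that experiment needs parental-strain controls. She is measuring protein uptake after four hours, when processed tracer is present in deep cervical nodes and undetectable in inguinal nodes.

**How should she analyse them?** She should subtract each mouse's inguinal percentage of fluorescent macrophages from its deep cervical percentage, then compare those differences between infected and uninfected animals.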